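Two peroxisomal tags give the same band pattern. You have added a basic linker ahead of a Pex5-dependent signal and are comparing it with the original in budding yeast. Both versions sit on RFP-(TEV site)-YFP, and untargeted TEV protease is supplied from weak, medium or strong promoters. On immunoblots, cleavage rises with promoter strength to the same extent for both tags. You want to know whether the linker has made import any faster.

Put the cells under a confocal microscope and measure where the RFP is before judging the linker. RFP released in the cytosol has no way into peroxisomes, while RFP released after entry remains there, so its position preserves the order of events.

A blot pools both products. Because peroxisomes import folded proteins along with whatever is bound to them, TEV probably comes in with the reporter and cuts it inside. Identical lanes can therefore mask about a tenfold difference in how much reporter arrives uncut. Controls for lysis or with import mutants cannot exclude this.

1. Keep the reporter level constant, extend the protease series to span roughly a hundredfold, and include protease-free cells.
2. Verify that YFP is punctate in every condition and that RFP is punctate without protease. Do not take puncta alone as a sign of speed.
3. Select a single protease level at which both tags give measurable diffuse and punctate RFP. It may be your strongest.
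4. Find peroxisomes in the YFP channel. Correct for background and compute B, their mean RFP brightness divided by that of the cytosol.
5. Convert B to the fraction imported before cleavage, f = Bv/(Bv + 1 − v). Here v is the fraction of cell volume occupied by peroxisomes, estimated at 0.0085.
6. Choose the tag with the larger f. Quote it loosely, as peroxisomes approach the resolution limit and v depends on culture conditions.

Co-import of the protease has not been shown directly, so test the ranking without it. Attach each tag to VioE in cells with cytosolic VioA and VioB, and measure prodeoxyviolacein relative to a matched pex5Δ strain at several expression levels. The better tag yields less pigment. Avoid substituting an enzyme with a small substrate, since molecules of several hundred daltons can enter peroxisomes readily. Then retest on your intended cargo, whose residues next to the signal can alter import.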